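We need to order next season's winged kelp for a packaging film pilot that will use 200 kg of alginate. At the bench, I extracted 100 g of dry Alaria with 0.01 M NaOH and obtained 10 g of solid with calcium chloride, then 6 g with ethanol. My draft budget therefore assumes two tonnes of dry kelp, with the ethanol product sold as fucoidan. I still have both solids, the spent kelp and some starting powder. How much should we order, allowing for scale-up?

Hold the order until you know how much of that 10 g is alginate. Very dilute alkali releases fucoidan while leaving most alginate behind, and calcium is not a selective precipitant. Your solid may be richer in fucose than in mannuronic acid. You could fall short severalfold, possibly tenfold or more, which would swamp any normal scale-up allowance.

1. Wash, dry and reweigh both solids, and obtain the dry mass of the spent kelp. Base the yield on untreated dry kelp, since that is what you will buy.
2. Hydrolyse samples of all four materials for an hour at 30 °C in 72% sulfuric acid, then for an hour at 121 °C after dilution to 4%. Treat a known alginate identically to establish uronic acid recovery.
3. Measure mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography. Determine ash as well, since salts add weight.
4. Divide each uronic acid mass fraction by its recovery, add the two, and multiply by 0.907 to convert to polymer. Call this alginate fraction F. Percentage yield is 100 × pellet mass × F ÷ dry kelp mass.
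5. Work out the release of each sugar as starting mass × starting fraction − residue mass × residue fraction. If the two solids together contain more, resolve the discrepancy before budgeting.
6. Divide 200 kg by the yield expressed as a fraction, then add your allowance for plant losses. If the pellet still weighs 10 g, the base order is two tonnes divided by F.

Revisit the fucoidan income too. Alginate can stay dissolved through the calcium step and make up much of the ethanol product, so describe and price that product by its sugars.

The likely shortfall rests on slender evidence and may be inflated by salts, uncounted guluronate and hydrolysis losses, so budget only from your own F. If it is low, try acid pretreatment, carbonate extraction and reprecipitation before buying more kelp.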